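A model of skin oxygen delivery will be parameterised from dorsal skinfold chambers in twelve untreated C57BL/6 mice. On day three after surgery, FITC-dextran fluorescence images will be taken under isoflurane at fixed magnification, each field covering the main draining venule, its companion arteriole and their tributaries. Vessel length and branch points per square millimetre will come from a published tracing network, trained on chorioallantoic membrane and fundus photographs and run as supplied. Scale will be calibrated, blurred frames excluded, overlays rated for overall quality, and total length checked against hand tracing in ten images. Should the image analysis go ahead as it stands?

The model will inherit two quantities, length density and branch density, so each needs to survive the transfer from the network's training images to mouse skin. The most visible change is contrast. Vessels in membrane and fundus photographs are usually dark, whereas FITC-dextran makes them bright. If this defeats the network, the overlays will be conspicuously wrong and total length will disagree with hand tracing. The existing checks cover that possibility.

Dextran leakage three days after surgery could raise the background and hide fine vessels, while breathing could smear them. Blurred frames are already excluded, and vessels missed by the network but visible to a person would appear as a length deficit. Neither calls for more work.

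Vessel arrangement is harder to dismiss. In the training tissues, arteries and veins mostly follow separate, interdigitating courses. In the skinfold, the arteriole runs closely alongside a much wider venule, their branches often travel together and cross, and both contain the same dye. The network may fuse a pair into one trunk, join it with false rungs, or outline the broad venule as two vessels. Since every field is deliberately placed on this pair, such errors would recur in all twelve mice and would not average away.

The planned validation could pass regardless. Short false connections add almost no length but create two junctions each, and losing one trunk may barely alter a total dominated by tributaries. An overlay can likewise look good overall while being wrong along one narrow strip. Branch points are never compared with a reference, and their absolute density goes straight into the model.

The full analysis should therefore wait for one extension of the existing check. In the same ten images, true branch points should be marked by hand and compared with the output, scoring the paired trunks separately for fusion and false junctions, with manual correction of that region if they disagree. The gap in validation is clear, although a material error is only moderately likely.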